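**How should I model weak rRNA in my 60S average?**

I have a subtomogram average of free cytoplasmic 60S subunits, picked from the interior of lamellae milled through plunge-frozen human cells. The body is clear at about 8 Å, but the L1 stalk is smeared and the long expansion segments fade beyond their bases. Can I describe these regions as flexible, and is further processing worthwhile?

Go ahead and describe them as probably flexible, and try focused classification. Put a soft mask around the L1 stalk, classify without changing the consensus alignments, and refine any well-populated classes. Repeat for each expansion segment. Inspect local resolution and low-pass-filtered maps, check that the states recur in independent subsets, and leave unsupported nucleotides out of the model.

Weak outer rRNA deserves more suspicion when subunits have been purified and stripped of sucrose. They can then be damaged, possibly on a concentrator membrane or at the air–water interface, and you would repeat the preparation with more sucrose before interpreting the gaps. Your particles were frozen inside cells, so they underwent no buffer exchange and met neither surface. That control has nothing to test here.

The regions you name are also well known to move. Continuous motion may never separate into tidy classes, particularly with few particles, so report the distal segments as unresolved if they stay faint.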